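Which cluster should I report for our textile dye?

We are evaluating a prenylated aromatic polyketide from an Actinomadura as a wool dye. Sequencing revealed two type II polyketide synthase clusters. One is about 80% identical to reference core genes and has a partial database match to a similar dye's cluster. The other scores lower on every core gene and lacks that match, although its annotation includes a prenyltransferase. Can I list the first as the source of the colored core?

Your second cluster may well be the better candidate. Core genes are conserved among pathways with different products, so moderate identity says more about lineage than about the dye. A true producer can come second on every gene and miss the database match to a chemical relative.

Search the whole genome by tblastn with characterized aromatic prenyltransferases, plus enzymes for any other distinctive features. Check that the hits are full length and lie together. Then confirm that the second cluster has its own ketosynthase, chain length factor and acyl carrier protein.

If it alone meets both conditions, propose that it makes the complete dye, including the colored core. Splitting the work between clusters needs a missing function or experimental support. If both have equivalent tailoring genes, report the origin as unresolved.

Support for this rule is limited and findings differ among labs, so test it in your organism. Compare both clusters' transcripts in colored and uncolored cultures, disrupt the ketosynthase that follows production, and check that the dye vanishes and returns upon complementation.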